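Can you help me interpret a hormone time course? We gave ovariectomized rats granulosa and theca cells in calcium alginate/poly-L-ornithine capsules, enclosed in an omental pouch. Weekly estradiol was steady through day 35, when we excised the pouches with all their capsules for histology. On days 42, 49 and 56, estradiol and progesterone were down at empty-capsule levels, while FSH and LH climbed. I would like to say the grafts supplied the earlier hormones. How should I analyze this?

Curves like these arise when the source of ovarian hormones is taken away. Circulating steroids clear, negative feedback lifts, and the pituitary releases more FSH and LH.

A fall around day 40-60 can have another meaning when coated calcium capsules remain in the animal. Estradiol alone may then dwindle while progesterone holds and gonadotropins stay down, which casts suspicion on the gel. That behavior is inconsistent between labs, so check for it with weekly estradiol to day 90 whenever you leave implants in place. Yours came out on day 35, with output still steady. No gel remained to cause the later drop, and your ordinary reading is right.

Analyze it as a withdrawal experiment. Plot all four hormones for each rat and mark the excision date. Fit a mixed model with group, period and their interaction, using rat as a random effect. Report the treated-versus-control difference before and after removal, with confidence intervals. Loss of that difference supports the grafts as the hormone source. Limit your claim about output to the five weeks they were implanted. These results give you no reason to reformulate the capsules.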